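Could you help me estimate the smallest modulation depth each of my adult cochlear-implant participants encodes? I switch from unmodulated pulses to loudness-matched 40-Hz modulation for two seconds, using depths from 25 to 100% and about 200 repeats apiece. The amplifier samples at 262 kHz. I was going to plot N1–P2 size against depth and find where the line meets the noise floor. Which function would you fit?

Switch your outcome to the 40-Hz steady-state response within those two seconds. N1–P2 usually disappears at partial depths that implant users still encode, so no function will recover their thresholds. Using the opposite mastoid against Cz, interpolate over each pulse before filtering. Add full-depth runs at 34, 37, 40 and 43 Hz. Neural phase lag should climb about 11–18 degrees per hertz, while flat phase means artifact and an unmeasurable participant. For everyone who passes, test the 40-Hz Fourier coefficients with Hotelling's T² and report the shallowest significant depth as an upper bound.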